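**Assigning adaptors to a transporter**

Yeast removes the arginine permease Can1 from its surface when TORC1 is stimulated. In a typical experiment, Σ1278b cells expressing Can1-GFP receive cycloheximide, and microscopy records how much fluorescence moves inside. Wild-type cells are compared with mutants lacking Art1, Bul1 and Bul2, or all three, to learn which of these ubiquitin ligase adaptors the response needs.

The growth medium decides the answer. Use 10 mM ammonium sulfate as the sole nitrogen source, and exclude arginine, lysine and histidine, whose transport may engage Art1. Under these conditions, internalisation after three hours in 50 µg/mL cycloheximide requires Bul1/2. Proline is tempting because it keeps TORC1 activity low, but there the drug internalises Can1 without any of the three adaptors. Evidence for this is limited, and testing the triple mutant on both media checks it. Stimulate proline-grown cells with ammonium instead, using ypt6Δ strains to block recycling.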